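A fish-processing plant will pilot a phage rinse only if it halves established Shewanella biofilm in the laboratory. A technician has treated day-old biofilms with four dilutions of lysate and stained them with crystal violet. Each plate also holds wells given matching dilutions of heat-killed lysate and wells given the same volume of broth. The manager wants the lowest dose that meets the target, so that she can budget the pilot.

The dose depends on the denominator. Let broth wells read U after blank subtraction. Heated lysate can itself increase biofilm, so its wells read kU. Live wells read P, making true removal 1 − P/U, but removal against heated lysate 1 − P/(kU).

Whenever k exceeds one, the second expression overstates removal and can conceal stimulation, letting an inadequate dose pass. Therefore, budget for the lowest dose with P/U ≤ 0.5, and report heated lysate as its own treatment. Findings differ between laboratories, so calculate k at every dilution.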